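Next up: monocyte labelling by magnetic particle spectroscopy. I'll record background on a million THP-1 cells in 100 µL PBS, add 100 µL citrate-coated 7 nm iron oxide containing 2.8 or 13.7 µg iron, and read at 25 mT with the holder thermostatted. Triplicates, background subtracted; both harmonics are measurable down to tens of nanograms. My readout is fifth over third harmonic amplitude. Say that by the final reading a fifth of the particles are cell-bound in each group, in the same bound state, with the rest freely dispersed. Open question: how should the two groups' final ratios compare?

Let's write each harmonic as iron mass times a weighted response, 0.8 free plus 0.2 bound. When we divide fifth by third, mass cancels, provided the particles respond independently.

Could concentration break that independence? Our higher dose is about 1.2 mM iron, which puts dispersed cores roughly 200 nm apart. Dipolar coupling between 7 nm cores matters only within a few diameters, so it is negligible. Both doses are also roughly a hundred times the detection limit or more, leaving little room for background bias.

Next we ask what the surroundings do. PBS screens citrate's charge, and phosphate can displace citrate, so the buffer could cause dose-dependent aggregation. That would matter if it clustered an appreciable share of the unbound particles, but here we are given that they remain freely dispersed and that the bound state is identical. Mixing dilutes the PBS equally in both groups, and the thermostat keeps temperature and viscosity matched.

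We should therefore get the same final fifth-to-third ratio in both groups, within measurement error. Each harmonic will be about 4.9 times larger at 13.7 µg, and the 2.8 µg ratio will be somewhat noisier.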